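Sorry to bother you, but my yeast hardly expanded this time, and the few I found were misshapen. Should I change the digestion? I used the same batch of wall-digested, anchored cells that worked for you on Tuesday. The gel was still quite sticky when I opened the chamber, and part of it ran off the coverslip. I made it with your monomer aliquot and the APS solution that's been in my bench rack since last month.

It's no bother, and I'd leave the digestion alone. A runny gel hasn't polymerised, and the old APS is the likeliest reason, since it decays in solution at room temperature.

1. Make fresh 10% APS (10 mg in 100 µL water), and freeze spare single-use aliquots at −20°C.
2. Cast a cell-free test gel, adding APS last and covering promptly. After an hour at 37°C in a humid box, it should lift off in one piece.
3. If it stays runny, replace the TEMED, then try another monomer aliquot.
4. Once it sets, repeat with the same cell batch. Keep the mix on ice and have the chamber ready, because fresh APS acts quickly.

Discard the failed gel, as its weak, uneven network would also explain the misshapen cells.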